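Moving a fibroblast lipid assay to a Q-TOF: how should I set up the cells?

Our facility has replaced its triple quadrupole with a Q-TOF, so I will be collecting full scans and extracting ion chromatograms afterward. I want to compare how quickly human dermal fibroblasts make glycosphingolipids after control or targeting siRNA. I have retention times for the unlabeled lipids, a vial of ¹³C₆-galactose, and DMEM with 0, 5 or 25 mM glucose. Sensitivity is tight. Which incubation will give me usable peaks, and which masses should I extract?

Most people would reach for the glucose-free bottle so that nothing competes with the tracer. Use the 25 mM bottle instead. Labeling is reportedly much poorer in both glucose-free and low-glucose DMEM, so 5 mM is no safe middle ground.

The probable reason is that fibroblasts burn galactose poorly and rely on glucose for energy, ceramide and sialic acid. Galactose also has its own route to UDP-galactose. Withdrawing glucose may therefore gain little enrichment while slowing the synthesis you want to see.

1. Seed 12-well plates at roughly 100,000 cells per well, ideally using several donors, since healthy lines vary.
2. A day later, without starving the cells, feed them fresh growth medium containing 25 mM glucose and 2.5 mM tracer.
3. Collect both siRNA groups together at several times from 7 to 38 hours. Extract the equivalent of 30–50 µg of protein with internal standards.
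4. Pull chromatograms for singly charged ions at unlabeled m/z + 6.02 × n. Use n = 1 for hexosylceramide, 1 and 2 for lactosylceramide (LacCer) and GM3, and 1 through 3 for Gb3. Amino sugars take up little label and can wait.
5. Add labeled LacCer, GM3 and Gb3 together to assess flow through LacCer synthase, since the first feeds the other two.
6. Verify that label accumulates and that M+12 dominates labeled LacCer and GM3.

Take particular care over M+12. Epimerization carries label into UDP-glucose even in this medium, so extracting M+6 alone would miss more than two thirds of those labeled products.

The medium advice rests on thin, qualitative evidence, and its explanation is untested. You can check it with 24 hours at 0, 5 and 25 mM glucose and constant tracer. Compare both labeled fraction and labeled amount per milligram of protein, and do not predilute the restricted samples. Unless you measure precursor enrichment, report your results as relative incorporation.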